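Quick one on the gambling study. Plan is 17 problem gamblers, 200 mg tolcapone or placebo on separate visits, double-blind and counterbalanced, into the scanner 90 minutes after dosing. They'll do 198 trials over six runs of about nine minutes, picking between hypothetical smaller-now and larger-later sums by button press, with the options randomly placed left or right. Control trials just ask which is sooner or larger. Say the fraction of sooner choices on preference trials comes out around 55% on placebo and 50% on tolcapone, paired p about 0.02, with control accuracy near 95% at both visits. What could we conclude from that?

You could conclude that a single 200 mg dose of tolcapone modestly shifts problem gamblers towards larger, later rewards on this task. The estimate is five percentage points fewer sooner choices, and your p value with 17 people implies a 95% confidence interval of roughly one to nine points. That is reasonable evidence for the direction, with the size still loosely pinned down.

The causal reading comes from the design. Each person is their own control, counterbalancing spreads practice and scanner familiarity across both treatments, and blinding limits expectation effects. The timing also fits, since tolcapone peaks at around two hours, during your scan.

With a dopaminergic drug it's natural to ask whether you've just changed how people press buttons. To produce this result, though, a motor effect would have to favour the later option, and that option is randomly on the left or right. Faster pressing or a bias towards one button would fall on both options equally. Careless pressing would pull choices towards 50%, but getting from 55% to 50% that way would take largely random responding, which doesn't fit control accuracy of 95% at both visits. People are still reading the options and pressing the button they intend.

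I'd report it as reduced choice of immediate hypothetical money after acute tolcapone, consistent with less steep delay discounting, and give the paired difference with its interval.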